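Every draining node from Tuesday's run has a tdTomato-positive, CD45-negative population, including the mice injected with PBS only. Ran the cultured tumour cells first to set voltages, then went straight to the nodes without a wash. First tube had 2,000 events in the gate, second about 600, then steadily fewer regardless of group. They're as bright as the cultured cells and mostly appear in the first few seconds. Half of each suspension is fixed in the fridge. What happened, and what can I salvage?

This is almost certainly carryover of cultured tumour cells in the sample probe and line. The counts fall with tube order regardless of group, the events arrive early and match the cultured cells in brightness, and the PBS mice have no tumour to supply them.

Your fixed halves should be clean, provided you split them before they went on the cytometer, so rerun those in the next day or two. Keep them dark, and if they're still in fixative, wash them into staining buffer. tdTomato generally survives brief formaldehyde fixation, though it may dim, so set gates with cultured cells fixed the same way. If these halves are unstained, check that your CD45 clone works after fixation. Don't add a viability dye now, as it will no longer distinguish live from dead.

Before starting, run 10% bleach or the facility's cleaner for five minutes, then water for five, and record a buffer tube to confirm that the gate is empty. Run the PBS nodes first, then the others in random order, with a backflush and buffer between tubes. Keep the cultured cells until last, or repeat the full clean and blank if you need them for setup. If the PBS nodes are still positive after a clean blank, suspect contamination during preparation, and use sections or a fresh cohort for the tumour counts.

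Tuesday's files are still good for the immune populations once you exclude the red events. You can also plot tdTomato against time and cut the initial burst with the same rule for every file, but treat those tumour counts as provisional, because carryover can trickle on. Don't subtract the PBS counts, since the contamination differs for every tube.

For future setups, spike a few tumour cells into spare node suspension at about 1%, which gives you a realistic control with far less to carry over. If your mice are immunocompetent, also confirm positives on sections with CD21/35 and IgD, since follicular dendritic cells are CD45-negative and can hold tumour-derived tdTomato without metastasis.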